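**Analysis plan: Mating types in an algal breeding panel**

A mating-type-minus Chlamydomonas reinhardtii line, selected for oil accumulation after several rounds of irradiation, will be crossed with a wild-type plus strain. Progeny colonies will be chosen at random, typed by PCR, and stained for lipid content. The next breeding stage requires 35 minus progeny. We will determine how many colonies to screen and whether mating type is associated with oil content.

Screening effort will be based on the measured minus fraction, p, among 100 viable progeny chosen without regard to oil content. We will not presume equal segregation, since irradiation can cause rearrangements that remove genotypes before colonies are sampled. Whether this cross is skewed is unknown. The expected requirement is 35/p colonies, which we will recalculate at the lower confidence limit of p and increase to allow for chance. The minus share among oil-rich progeny will be compared with p rather than one half. That share measures association and will not set the screening total.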